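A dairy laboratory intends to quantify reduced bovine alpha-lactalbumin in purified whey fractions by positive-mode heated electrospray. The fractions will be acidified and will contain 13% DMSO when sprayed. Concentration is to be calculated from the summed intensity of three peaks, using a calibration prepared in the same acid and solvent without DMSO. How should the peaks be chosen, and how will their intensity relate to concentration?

Start with how a peak forms. A molecule of average mass M carrying z protons appears at m/z = M/z + 1.007. Here M is the mass of the reduced protein, without any calcium released by acid.

Assume that response is linear over the working range. The intensity at charge z is then I(z) = k × c × f(z), where c is concentration, k is overall response and f(z) is the share of signal at that charge. Three selected peaks give S = k × c × F, where F is their combined share.

A DMSO-free calibration therefore returns the true concentration multiplied by (kF in DMSO)/(kF without DMSO). Even if k stays constant, a moving envelope changes F and biases the answer. Fading peaks need not mean less protein or overall suppression.

There is reason to suspect such movement. For horse myoglobin and cytochrome c in acidified aqueous methanol, with DMSO freshly added on a heated-source Q-TOF, average charge falls above about 3% DMSO and ends one to three lower near 15%. Findings differ between labs, and this is another protein, so measure the shift as follows.

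1. Prepare standards at 0% and 13% DMSO with equal protein and acid concentrations.

2. Scan beyond both ends of the DMSO-free envelope, with more room toward higher m/z, where lower charges appear.

3. At fixed source settings, infuse the 0% standard and then the 13% standard. Flush, and repeat the 0% standard.

4. Calculate each average charge as Σ(zI)/ΣI.

5. If the shift in either direction exceeds the difference between the two 0% runs, choose the three adjacent states with the greatest summed intensity at 13%, which maximises F. Otherwise, retain the original three.

6. Convert the chosen charges to m/z with the first formula.

The bias cancels when standards and fractions share both k and F, so choose the peaks and prepare the calibration in 13% DMSO.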